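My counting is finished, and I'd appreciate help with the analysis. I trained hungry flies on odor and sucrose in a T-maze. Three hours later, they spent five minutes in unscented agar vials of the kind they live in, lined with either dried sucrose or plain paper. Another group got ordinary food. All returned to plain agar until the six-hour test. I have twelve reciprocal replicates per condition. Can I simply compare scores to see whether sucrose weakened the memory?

Yes, the ordinary comparison is appropriate. It becomes misleading when the extra sucrose is delivered in maze tubes or together with a novel odor. Memory survives under those conditions, and an unchanged score can be mistaken for general resistance. Your flies met the sugar in unscented housing vials, so that concern does not apply and nothing needs repeating.

For each set, subtract the flies choosing the unrewarded odor from those choosing the rewarded one, and divide by all flies counted. Average each reciprocal pair, giving twelve values per condition. Confirm that the plain-paper group scores above zero. Then, if the spread and residuals look reasonable, run a one-way ANOVA with Dunnett's comparisons against plain paper, reporting differences and confidence intervals.

A fall with sucrose but not ordinary food supports weakened memory expression and argues against simple fullness. It does not demonstrate erasure. If there is no fall, report that with its interval, since the phenomenon has little independent replication. Either way, confine your conclusion to sucrose reward and the six-hour test.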